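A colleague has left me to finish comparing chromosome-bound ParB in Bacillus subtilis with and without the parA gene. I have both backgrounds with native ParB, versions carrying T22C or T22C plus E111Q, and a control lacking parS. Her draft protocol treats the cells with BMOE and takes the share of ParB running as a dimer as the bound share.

That share only tells me about gate closure. With normal hydrolysis it will be near background, apparently because much of the bound ParB is open. E111Q would overstate loading because it also closes off DNA. I will therefore use native ParB for ChIP-qPCR with anti-ParB serum, measuring recovery relative to input at each parS site, its flanks and a distant locus against the parS-free baseline. To compare relative totals, I will sum background-subtracted ChIP-seq signal across entire enriched regions, ideally with a spike-in, then check the fraction of fluorescent ParB in foci.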